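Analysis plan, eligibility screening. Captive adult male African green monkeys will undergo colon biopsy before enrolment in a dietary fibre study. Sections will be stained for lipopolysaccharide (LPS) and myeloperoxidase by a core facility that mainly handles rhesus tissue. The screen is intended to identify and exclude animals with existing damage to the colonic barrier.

Rhesus limits could exclude healthy candidates, because uninfected males from one green monkey population stain like some chronically SIV-infected rhesus despite mostly unbroken epithelium and scarcely stained peripheral nodes.

Each candidate's mean percent positive lamina propria area, from 9–12 random 200× fields, will therefore be compared with healthy, uninfected colony mates. We will also measure the percentage of epithelial length lacking claudin-3, and stain colon and available axillary nodes for LPS-core and E. coli. Exclusion will rest on the combined evidence, without requiring every measure to be abnormal. Candidates with colony-typical staining, continuous epithelium and no evident spread will be enrolled.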